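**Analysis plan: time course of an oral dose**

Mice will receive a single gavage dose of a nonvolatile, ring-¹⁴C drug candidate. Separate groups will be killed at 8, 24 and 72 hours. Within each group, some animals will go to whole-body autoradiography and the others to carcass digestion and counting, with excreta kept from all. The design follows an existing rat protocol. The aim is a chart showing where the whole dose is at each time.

Collect expired air from every group, from dosing until termination. Each animal will occupy a glass metabolism chamber vented through two isopropanol traps and then two 1 N NaOH traps, all on wet ice. Traps will be collected at 4, 8, 12, 24, 48 and 72 hours, as far as each group runs, and counted in triplicate by liquid scintillation.

Sections and digests show only what remains in the body, and adding excreta still omits anything breathed out. Mice can lose several percent of a ring label as CO₂ where rats lose almost none. This is known for another nonvolatile compound, and the loss for this candidate will be treated as unknown until the traps are counted. Any untrapped loss would make both elimination and recovery read low.

For each digested animal, recovery will equal 100 × (carcass + urine + feces + cage rinses + CO₂ + volatiles) ÷ dose. Fractions will not be rescaled to 100%. The chart will show cumulative CO₂, volatile organics and unrecovered label as separate bands beside body and excreta at all three times.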